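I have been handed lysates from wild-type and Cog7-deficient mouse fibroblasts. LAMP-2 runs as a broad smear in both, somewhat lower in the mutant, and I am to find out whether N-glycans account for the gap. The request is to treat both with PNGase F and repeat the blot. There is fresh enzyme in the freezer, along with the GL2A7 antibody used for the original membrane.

My answer depends on seeing whether the digested bands converge, so I need an antibody that still binds them. GL2A7 probably will not. I should expect its usual smear around 100-110 kDa in untreated wild-type lysate, and nothing after PNGase F. Its epitope might depend on a glycan, or be spoiled when the enzyme converts glycosylated asparagine to aspartate. The mechanism is untested, and the few accounts from other labs are mixed, so I will check on these lysates.

First, I will get an antibody against the unglycosylated cytoplasmic tail, check which isoform it recognizes, and confirm that it detects digested LAMP-2. This matters more than anything else here.

Next, I need a target size. At 0.11 kDa per residue, a mature chain of roughly 390 residues comes to about 43 kDa. Allowing for remaining O-glycans, I will look around 40-50 kDa.

I will split each lysate into a digest and a mock, denaturing and incubating them identically but leaving the enzyme out of the mock. Replicate blots will get the tail antibody, GL2A7, and C54H11, which detects mouse LAMP-1 after digestion.

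If GL2A7 goes blank while the mock looks normal and LAMP-1 is strong and shifted, that points to lost recognition, and a tail antibody band will confirm it. If the mock also vanishes, I will suspect handling or proteolysis. An empty lane alone cannot tell me that digestion finished.

Then I can compare genotypes. If the tail antibody bands differ before digestion and converge afterward, the gap reflects N-glycosylation.

Should GL2A7 be all I can get, I will try Endo H, which is not known to abolish its signal. It removes high-mannose and hybrid glycans and spares complex ones, so a larger shift in the mutant would suggest less Golgi processing. It will not give me the mature protein's core mass.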